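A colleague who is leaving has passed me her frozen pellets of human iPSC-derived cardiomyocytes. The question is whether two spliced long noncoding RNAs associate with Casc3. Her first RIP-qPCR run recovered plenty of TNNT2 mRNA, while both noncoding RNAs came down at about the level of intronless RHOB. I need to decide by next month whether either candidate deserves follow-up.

Matching RHOB isn't grounds for dropping them. Single-exon transcripts, taken as a group, crosslink to both Casc3 and eIF4A3 above control levels. Using one as my zero could hide exactly the modest binding I'm looking for.

So each thawed lysate must supply an input, a Casc3 pull-down and an equally loaded isotype pull-down. I'll run every amplicon on all three, including RHOB and a histone mRNA as weakly bound comparators, and check for DNA without reverse transcriptase.

Recovery in percent is 100 × (input volume / lysate volume per IP) × 2^(Cq_input − Cq_IP). My decision rests on each candidate's Casc3 recovery divided by its own isotype recovery, logged across independent differentiations. These RNAs are scarce, so the isotype signal may be unquantifiable. In that case, I'll insert the quantification limit and report a minimum enrichment.

Reports on intronless RNAs disagree, and RHOB might really be unbound under our conditions. Confirmed Casc3 depletion in fresh cells will test that. Real binding should fall relative to input, whereas a true negative should remain near the isotype level throughout.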